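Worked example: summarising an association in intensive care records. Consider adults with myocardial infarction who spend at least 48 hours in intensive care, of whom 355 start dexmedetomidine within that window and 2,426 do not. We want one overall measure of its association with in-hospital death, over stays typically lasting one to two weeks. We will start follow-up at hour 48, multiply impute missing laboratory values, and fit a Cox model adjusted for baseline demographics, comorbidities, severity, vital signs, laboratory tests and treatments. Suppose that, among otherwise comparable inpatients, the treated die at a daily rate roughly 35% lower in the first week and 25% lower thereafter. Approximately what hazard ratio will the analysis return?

A daily death rate 35% lower corresponds to a hazard ratio of 0.65, and one 25% lower corresponds to 0.75. Treatment status is settled by hour 48, when follow-up begins, so recipients get no credit for time they had to survive to start the drug. The adjusted model compares otherwise similar patients, which is the comparison these rates describe.

Cox regression fits one constant ratio, whereas the true ratio here drifts during the stay. Would that make a single figure misleading? It could if the association reversed, or was strong for a few days and then vanished. Here it keeps the same direction and a similar size, so the model returns a useful average, weighted approximately by the number of deaths in each period on the logarithmic scale.

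With stays of one to two weeks, most deaths should fall in the first week, when the most patients are still in hospital. If roughly 70% do, the log hazard ratio is 0.7 × ln(0.65) + 0.3 × ln(0.75), or about −0.39, giving 0.68. An even split would give 0.70, and a 90% share would give 0.66. These differences are much smaller than the sampling uncertainty with 355 treated patients, so one ratio serves the stated purpose well.

The analysis should return a hazard ratio of about 0.7, meaning that early dexmedetomidine is associated with a roughly 30% lower daily rate of in-hospital death.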